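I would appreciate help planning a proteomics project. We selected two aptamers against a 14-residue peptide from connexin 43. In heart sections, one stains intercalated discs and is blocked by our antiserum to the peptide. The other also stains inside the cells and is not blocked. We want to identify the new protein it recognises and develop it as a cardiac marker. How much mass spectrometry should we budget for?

Hold the budget until you know there is a new protein. Your second aptamer may recognise connexin 43 through a part of the peptide that the antibodies leave free. Its distribution does not settle this, because fixation and cellular compartment affect which epitopes are accessible.

Start by attaching the antiserum's antibodies to protein A beads. Incubate them with or without peptide, wash well, and test each aptamer on both preparations. After washing and elution, use real-time PCR to calculate copies with peptide over copies without. Enrichment confined to the unblocked aptamer suggests it fits alongside the antibodies.

Next, stain heart with that aptamer premixed with a 50-fold molar excess of soluble recombinant connexin 43 domain containing your peptide. On-target staining should diminish, while an unrelated aptamer's should remain. Probe an aptamer pull-down for connexin 43, and see whether heat-induced antigen retrieval makes the patterns converge.

Agreement would suggest that you have a second connexin 43 reagent, though additional targets remain possible. If the binding tests fail despite working controls, mass spectrometry becomes a reasonable investment.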